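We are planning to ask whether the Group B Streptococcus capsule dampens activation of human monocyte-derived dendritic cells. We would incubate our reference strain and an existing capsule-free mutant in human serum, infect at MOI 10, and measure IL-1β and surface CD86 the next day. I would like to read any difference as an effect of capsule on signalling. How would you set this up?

First find out how many bacteria the cells actually contain. In unprimed, PMA-differentiated THP-1 macrophages, one Group A Streptococcus mutant lacking streptolysin O is ingested more than its parent but induces less IL-1β. Serum coating increases its uptake and brings release close to the parent's. That does not predict your result, but it is good reason to check.

1. Prepare each strain with and without serum, and include uninfected cells.

2. Infect for 30 minutes, then add 100 µg/mL penicillin and 50 µg/mL gentamicin for 1 hour. Wash four times, lyse in 0.025% Triton and plate. This recipe comes from macrophage work, so confirm that it kills your external bacteria and that washing retains your cells.

3. Hold parallel wells in antibiotics for IL-1β and CD86, and plate lysates at that time too. Colonies reflect killing as well as entry. To confirm entry, stain in one colour before permeabilization and another afterwards, using an antibody that recognizes both strains.

4. If loads differ, repeat every arm with cytochalasin D or vehicle, verifying the block for both strains. An unchanged response should not be assigned to uptake. A reduced one makes uptake a reasonable contributor, but does not tell you each bacterium's potency.

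5. As an alternative to blocking, titrate the inocula and compare at equal intracellular loads. A difference that emerges only then suggests that load was concealing it, although the cells now face unequal numbers outside.

Counts alone cannot replace those last tests. Opsonization greatly increases Francisella uptake by human macrophages while lowering IL-1β, so even the direction of the relationship needs checking.

If loads and survival agree, report activation at comparable load. If they differ, describe the results as responses to equal input, and complete step 4 or 5 before making a claim about capsule and signalling.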